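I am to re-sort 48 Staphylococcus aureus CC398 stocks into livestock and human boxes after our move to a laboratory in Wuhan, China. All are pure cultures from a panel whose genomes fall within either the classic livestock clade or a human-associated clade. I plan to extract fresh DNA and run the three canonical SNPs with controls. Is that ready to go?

Degraded DNA would be most people's concern after a move, but I am extracting afresh. What catches my attention is using one lineage's markers to define a whole box, since relatives lacking them would be misplaced. A diatom symbiont counted by its orange light similarly goes unseen on filters when it shines red.

For that error I would need an unrecognised animal lineage among the samples. China has one, a regional clade that types as "human" and is identified through regional animal genomes and gene content. But the laboratory's address doesn't change these stocks. Their genomes already restrict them to two clades, and the regional animal clade is neither.

Within this panel, "not classic livestock" really does mean human-associated. I will run the assay as planned and box each stock by its call.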